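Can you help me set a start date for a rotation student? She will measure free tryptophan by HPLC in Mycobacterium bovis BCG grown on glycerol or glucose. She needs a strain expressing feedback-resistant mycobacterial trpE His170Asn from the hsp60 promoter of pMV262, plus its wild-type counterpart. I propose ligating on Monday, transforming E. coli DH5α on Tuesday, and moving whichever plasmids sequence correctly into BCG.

A failed cloning in E. coli need not mean a bad construct. In DH5α, His170Asn under pMV262's always-on hsp60 promoter consistently fails while wild type clones, yet direct electroporation of the ligation into BCG gives correct variant clones. Your schedule would therefore deliver only her control.

Have competent BCG ready, electroporate the desalted His170Asn ligation, allow antibiotic-free recovery, and plate everything on 7H11 with 25 µg/mL kanamycin. Confirm clones by PCR across vector-insert junctions, digestion and sequencing. Keep DH5α for wild type, and book her assays after three weeks of selection at 37°C, plus verification and outgrowth.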